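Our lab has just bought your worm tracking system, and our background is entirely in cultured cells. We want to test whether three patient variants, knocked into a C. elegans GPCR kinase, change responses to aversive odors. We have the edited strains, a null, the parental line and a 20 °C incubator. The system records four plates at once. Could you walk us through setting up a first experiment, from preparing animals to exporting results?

Start with parental versus null to find a dose that separates them.

1. Grow all strains on OP50-seeded NGM agar at 20 °C without starvation. Pick L4 larvae (pale crescent at midbody) the day before.
2. Rest 15 adults per unseeded plate for 15 minutes.
3. Calibrate scale and check worm detection, using about 10 frames per second.
4. Record two minutes before and after adding 1 µl of octanol (10%, 30% or 100%) or its ethanol diluent at a fixed distance.
5. Test at the best dose, running parental plus three rotating strains, with six plates each across three days.
6. Export reversals and speed per plate (see the manual for menus), keep the videos, and treat plates as replicates.

Hand-score a few videos to verify reversal detection.

Before calling a variant defective, compare fresh worms of every strain at 10, 30, 45 and 60 minutes off food. Some mutants lacking other signaling inhibitors switch from defective to hypersensitive with time, though yours may not.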